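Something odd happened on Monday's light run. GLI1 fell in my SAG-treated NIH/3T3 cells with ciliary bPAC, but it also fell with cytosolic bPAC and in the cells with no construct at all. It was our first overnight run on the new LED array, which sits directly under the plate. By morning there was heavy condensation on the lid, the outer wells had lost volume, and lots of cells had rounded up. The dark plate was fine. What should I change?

Your LED array almost certainly overheated the plate. Condensation, evaporation and rounding all fit, and the GLI1 drop in cells without bPAC means Monday's run can't tell you about cAMP.

Raise the plate a few centimetres, add a heat sink and fan, and keep the driver outside the incubator. Then cut the dose, because bPAC is very sensitive. Try about 0.1 to 0.5 mW/cm² at the cells, for 1 second in every 10 to 30, and titrate from there. Fill the outer wells with PBS and use only the inner ones.

Before repeating, run the programme for several hours with a thermocouple in a well of medium, aiming to stay within 0.5°C of the dark plate. Then test parental cells with SAG overnight, shielding some wells from below with foil. If shielded wells also suffer, heat remains the problem. If only exposed wells do, suspect phototoxicity, which riboflavin and HEPES in the medium worsen. Lower the dose further and use HEPES-free, low-riboflavin medium.

Bring back the bPAC lines once illuminated parental cells match the dark ones in appearance and GLI1. If overnight exposure remains troublesome, serum-starve beforehand and shorten SAG plus light to 6 to 8 hours, which usually gives measurable GLI1 mRNA induction.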